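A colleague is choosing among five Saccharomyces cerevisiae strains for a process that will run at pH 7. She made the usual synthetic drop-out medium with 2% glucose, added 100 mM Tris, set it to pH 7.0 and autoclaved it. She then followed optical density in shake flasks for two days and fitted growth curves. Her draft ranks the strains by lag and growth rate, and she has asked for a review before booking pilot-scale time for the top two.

Yeast changes the pH of its medium according to the nitrogen it consumes: ammonium drives it down, and urea nudges it up. This medium supplies ammonium, and Tris buffers poorly at 7 and below, so the flasks may well have ended near pH 4. That much Tris also slows growth. The ranking could therefore reflect tolerance of acid and Tris. She should measure any saved supernatant and postpone the booking.

A simple swap will not rescue the comparison. Concentrated citrate-phosphate holds pH, but neutral cultures show a long lag even at about 35 mM. Supplying only urea can delay and slow this species considerably. The change that matters is combining the nitrogen sources, which keeps growth normal and cancels enough drift for a weak buffer to cope.

I recommend repeating the work as follows.

1. Weigh out, per liter, 2.5 g urea and 2.5 g ammonium sulfate. Add 20 g glucose, the drop-out mix and 1.7 g of the yeast nitrogen base sold without amino acids or ammonium sulfate.
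2. Include 16.5 mL of 1 M disodium phosphate and 1.8 mL of 1 M citric acid in that liter.
3. Bring the complete mixture to pH 7.0 with either stock. Sterilize by filtration, as urea does not survive autoclaving intact.
4. Try it in the same flasks beside ordinary unbuffered medium, checking lag, rate and final density. Read supernatant pH at the beginning, middle and end, and do so again whenever stocks change.
5. Lower the buffer if lag increases. If pH drops excessively, a higher start or larger urea share is worth trying first, although both are unproven.
6. Rank the strains again, showing each one's measured pH range.

She should still expect to lose roughly a third to half a unit. The recipe has been tried on very few strains, so all five need checking. If the decision requires exactly pH 7, she needs active control.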